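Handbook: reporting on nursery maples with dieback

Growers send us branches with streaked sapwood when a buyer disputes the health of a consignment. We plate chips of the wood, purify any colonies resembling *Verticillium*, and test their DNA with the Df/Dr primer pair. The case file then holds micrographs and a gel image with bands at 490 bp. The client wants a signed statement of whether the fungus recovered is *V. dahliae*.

A statement signed now could name the wrong genus. *Gibellulopsis nigrescens* looks similar and can yield an identical Df/Dr band. *V. isaacii* and *V. longisporum* A1/D1 can also react.

1. Amplify and sequence ITS with ITS1/ITS4 from every culture being reported, however convincing its gel. The sequence separates fungi that product size cannot.
2. Repeat poor reads and repurify mixtures, because uncertain bases give uncertain placements.
3. Align with authenticated references for all ten *Verticillium* species and *G. nigrescens*, trim to equal length, and root a bootstrapped tree on *Gibellulopsis*. This avoids inheriting a misleading name from the top database match.
4. Run A1f/A1r beside known *V. longisporum* DNA, which must give 310 bp. That hybrid's A1/D3 lineage would pass as *V. dahliae* on ITS.
5. Sign for *V. dahliae* only if the culture groups with it and is A1-negative. If the client cannot wait, write "presumptive *V. dahliae*; *G. nigrescens* not excluded".

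Evidence on how often Df/Dr cross-reacts is limited. Include known *G. nigrescens* DNA to check our own conditions.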